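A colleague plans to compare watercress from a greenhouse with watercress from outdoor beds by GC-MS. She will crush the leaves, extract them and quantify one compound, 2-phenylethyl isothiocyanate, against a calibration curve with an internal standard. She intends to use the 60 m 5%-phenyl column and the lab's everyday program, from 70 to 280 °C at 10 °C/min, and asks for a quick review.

Her program is suitable. A ramp like this becomes a concern when quantifying sulforaphane, which oven heat converts to 3-butenyl isothiocyanate in the column, costing signal and producing a broad hump. That job calls for keeping the oven at 150 °C through elution. However, the breakdown involves losing a sulfoxide group, and her only analyte, 2-phenylethyl isothiocyanate, has none and is heat-stable. A long hold would take up instrument time with nothing to protect. She should calibrate as usual and run both sets of watercress on the everyday ramp.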